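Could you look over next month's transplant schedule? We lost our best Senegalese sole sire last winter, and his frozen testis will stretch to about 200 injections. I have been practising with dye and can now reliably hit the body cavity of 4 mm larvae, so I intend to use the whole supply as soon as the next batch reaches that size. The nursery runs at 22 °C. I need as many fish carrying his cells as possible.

Keep the tissue frozen about four days longer, until metamorphosis is just starting. Although an immature immune system makes tiny hosts appealing, going that early is likely to forfeit over half your carriers.

1. Check length and eye position each morning from day 8.
2. Thaw when larvae reach roughly 5.2 mm and begin transforming, around day 10. About one survivor in four should incorporate cells.
3. Finish promptly, because uptake is poor again by the end of metamorphosis.

Evidence for the precise day is limited, so log each batch's stage against its outcome.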